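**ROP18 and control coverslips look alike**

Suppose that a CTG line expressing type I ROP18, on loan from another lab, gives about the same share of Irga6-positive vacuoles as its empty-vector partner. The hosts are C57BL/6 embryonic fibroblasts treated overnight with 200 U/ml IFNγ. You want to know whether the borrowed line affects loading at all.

The usual response is to count more vacuoles, but that preserves the induction that hides the difference. With these parasites and cells, reduced loading appears only below approximately 3 U/ml.

Dilute the IFNγ stepwise to 0.3 U/ml, retaining a 200 U/ml set, and include CTG expressing inactive ROP18-D394A beside the vector control. Because partly stripped vacuoles remain positive, record Irga6 brightness on some 40 vacuoles per condition as well as the share coated. Raise the dose only if controls are too dim to quantify. Otherwise, judge the line by brightness at 0.3 U/ml.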